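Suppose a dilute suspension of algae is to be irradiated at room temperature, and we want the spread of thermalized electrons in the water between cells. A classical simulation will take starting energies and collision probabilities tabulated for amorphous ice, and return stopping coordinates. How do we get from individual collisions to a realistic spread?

First substitute liquid-derived elastic mean free paths and their matching angles. A track is a sum of flights, and N isotropic, exponentially distributed flights of mean length λ give a mean-square displacement of 2Nλ². Forward scattering correlates the flights, so lengths and angles belong together.

Ice's longer elastic flights spread slow electrons beyond radiolysis estimates. A constant factor cannot reshape their energy dependence, and leaves low and high energies poorly matched.

Outcomes vary across labs, so test both inputs in plain water against photoinjection distances, radiolysis distances and fast-electron ranges. Use liquid data if they improve on an ice overshoot.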